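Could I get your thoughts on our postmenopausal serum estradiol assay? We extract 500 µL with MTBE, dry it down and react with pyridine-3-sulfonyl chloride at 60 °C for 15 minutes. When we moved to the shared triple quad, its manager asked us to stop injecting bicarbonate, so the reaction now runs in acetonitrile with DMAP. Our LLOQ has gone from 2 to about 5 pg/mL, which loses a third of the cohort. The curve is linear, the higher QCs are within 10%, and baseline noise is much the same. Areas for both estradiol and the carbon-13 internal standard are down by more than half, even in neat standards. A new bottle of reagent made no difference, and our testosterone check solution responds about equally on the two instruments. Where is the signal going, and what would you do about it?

My best bet is lower derivatization yield with DMAP, though it could also suppress ionization. Both would reduce estradiol and its internal standard together, leaving the QCs intact. The neat standards rule out serum and extraction, and testosterone argues against a generally weaker instrument.

I would replace DMAP with quinuclidine free base in acetonitrile, which can match bicarbonate's yield, possibly because this stronger base deprotonates the phenol better. Use enough to neutralize the HCl released, plus an equivalent if your reagent is the hydrochloride. Start at 60 °C for 15 minutes and vary base and time until the signal plateaus. Confirm by comparing absolute areas with a bicarbonate reaction, desalting both identically.

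If it falls short, go back to bicarbonate and remove the salt afterwards, with the manager's agreement. Cool, add about 0.5 mL water and extract with 1 to 2 mL MTBE. Freeze the aqueous layer, pour off the ether, dry it and reconstitute in about 50% methanol. Reversed-phase SPE with a water wash suits large batches. With either base, divert the first minute or two to waste.

To locate the loss, spike equal amounts of cleaned derivative into solvent and a DMAP reaction blank at matching solvent composition, using only spent, water-quenched reagent. A lower response in the blank means suppression. If they match, but a standard reacted with DMAP gives less, the problem is yield.

If even the cleaned derivative is weak, retune its collision energy and source settings, because testosterone won't reveal a poorly transferred transition. Then confirm 2 pg/mL in stripped serum before using more cohort samples.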